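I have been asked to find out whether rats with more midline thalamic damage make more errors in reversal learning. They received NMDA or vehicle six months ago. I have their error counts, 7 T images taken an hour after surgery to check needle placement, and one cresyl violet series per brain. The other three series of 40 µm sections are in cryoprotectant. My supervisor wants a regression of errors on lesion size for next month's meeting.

Most people would trace the cresyl violet slides at low power and fit the line. But that dye stains glia too, hiding the edge of neuronal loss. I would expect to capture about half the damage, and less at six months. If the missing share varies among rats, I could distort their ranking as well as the slope.

Could the scans supply my predictor? At 7 T, T2 brightness is already distinct and at its peak at one hour, and vehicle produces hardly any. It should tell me which infusions worked. Yet it shows oedema, averaging about five times the eventual lesion, with too much individual variation for rescaling. I need NeuN for the regression.

1. I will confirm that the scans are T2-weighted, inspect each tip position, and multiply summed bright areas by slice spacing. Little or no signal flags a probable failure.
2. I will randomly choose a stored series per rat and block the sections free-floating. They then get mouse anti-NeuN (1:2000, 18 hours, room temperature), biotinylated secondary (1:500, one hour), avidin-biotin peroxidase and diaminobenzidine.
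3. Blind to behaviour, I will outline the neuron-free zone, counting gliosis within it. Each series holds every fourth section, so volume is summed area × 0.16 mm. A Gundersen-Jensen coefficient of error over 7% means staining another series.
4. Where tissue has collapsed, I will also compare spared volume with the shams.
5. I will match the scans, including vehicle scans, to histology to confirm failures and set a screening cutoff for our next cohort.
6. I will regress errors on NeuN volume, marking failed infusions on the plot.

Other groups have had mixed results, so I should check the stain difference here. I will trace several lesions with both stains, along with an intact structure to rule out unequal shrinkage.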